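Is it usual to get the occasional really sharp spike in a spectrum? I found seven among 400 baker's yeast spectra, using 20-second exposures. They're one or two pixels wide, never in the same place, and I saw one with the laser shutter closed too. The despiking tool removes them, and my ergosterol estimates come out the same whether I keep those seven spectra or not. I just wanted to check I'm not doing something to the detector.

Yes, that's entirely usual, and you aren't harming the detector. Those are cosmic ray spikes, produced when an energetic particle from cosmic or natural background radiation deposits charge in a pixel or two. The narrow width, random positions and appearance with the shutter closed are all characteristic, and seven in a little over two hours of total exposure is unremarkable.

Since your ergosterol estimates are unaffected, carry on despiking and keep all seven spectra. Just do it before any smoothing, baseline correction or normalisation, because smoothing can broaden a spike into something that resembles a real band.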